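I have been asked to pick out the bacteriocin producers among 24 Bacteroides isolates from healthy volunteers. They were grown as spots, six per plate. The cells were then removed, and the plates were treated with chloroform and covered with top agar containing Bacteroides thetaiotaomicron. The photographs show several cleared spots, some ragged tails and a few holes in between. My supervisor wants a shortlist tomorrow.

My instinct is to give each hole to the nearest isolate, but that assumes the inhibitor stayed put. A peptide that barely enters agar can sit on the surface and be swept along during the pour. One isolate could account for its own spot, a tail and a hole across the plate. So I cannot discard these plates as damaged or name producers by proximity.

I will list cleared footprints, connected tails and detached holes separately, then follow the tails back toward possible sources. Any isolate whose footprint is crossed by a tail or patch stays unresolved.

What will settle this is growing each candidate alone on a plate, with its footprint marked, alongside a plate with no producer. Where I cannot trace a source, all six isolates get retested. Inhibition must return, though its outline may change.

Transport by the overlay is only an inference from limited observations, so I will pour replicates from different sides. Tails that turn with the flow would support it, while similar holes without a producer would suggest bad overlays. Tomorrow's shortlist will be provisional.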